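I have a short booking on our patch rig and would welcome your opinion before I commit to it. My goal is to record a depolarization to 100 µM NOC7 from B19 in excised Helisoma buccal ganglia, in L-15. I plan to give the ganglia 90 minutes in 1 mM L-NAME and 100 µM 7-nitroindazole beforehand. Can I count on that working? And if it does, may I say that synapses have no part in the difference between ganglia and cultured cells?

You can expect it to work, because those are the conditions in which the fix is established. Left untreated, the ganglion's NO synthase keeps B19 from showing the depolarization that this dose produces in isolated cells. Your 90 minutes falls within the 1 to 2 hours needed, and NOC7 delivers NO regardless of the block. Look for a shift of around 3 mV, which calls for a stable baseline.

The claim about synapses would go too far. Your inhibitors could be relieving saturation by background NO, or they could be shutting down an inhibitory pathway that NO supports. That question is still open.

Use part of the booking for ganglia given 90 minutes of solvent alone, and record resting potential in every cell before adding donor. If just the treated cells depolarize, and they begin some 3 mV more negative, saturation is a reasonable working interpretation. Keep your protocol, add that control, and report the recovery as showing that endogenous synthase activity masks the response.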